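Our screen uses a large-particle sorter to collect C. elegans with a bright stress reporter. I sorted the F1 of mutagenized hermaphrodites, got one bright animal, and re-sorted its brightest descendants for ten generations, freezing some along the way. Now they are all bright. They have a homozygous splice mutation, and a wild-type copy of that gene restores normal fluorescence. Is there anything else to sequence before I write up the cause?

Yes, sequence your first unbackcrossed freeze and the reporter parent. Rescue points to a recessive loss of function, so why was an F1 with one copy bright?

It may also have been heterozygous for another recessive mutation in the same complex or pathway, which is called nonallelic noncomplementation. Your sorting gate selects just as a drug would. Once splice homozygotes passed it unaided, the partner was unnecessary, and selfing would tend to purge it if its homozygotes cannot reproduce.

Keep heterozygous protein-altering and splice calls from the early sample, including those at low fractions, in essential genes, or missing today. Map to shorten the list, then try RNAi against each candidate in the reporter parent. A dim result does not exclude a gene.

There is little evidence on how often this happens, so recreate your splice allele and run heterozygotes through the original gate. If they match the founder, you are finished. Otherwise, sort plenty of double heterozygotes alongside each single heterozygote. Brightness in only the doubles supports two genes. Balance any lethal or sterile partner so that you keep it.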